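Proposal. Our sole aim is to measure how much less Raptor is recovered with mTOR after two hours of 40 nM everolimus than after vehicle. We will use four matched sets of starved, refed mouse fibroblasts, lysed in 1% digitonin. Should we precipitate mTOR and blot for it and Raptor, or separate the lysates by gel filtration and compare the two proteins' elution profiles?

Review. A drug known for selective signalling effects is being taken into a binding assay, where its reach can be wider. Indeed, this treatment lowers Rictor recovery too, despite steady phospho-AKT S473. That misleads anyone who uses Rictor as a fixed reference or claims that only mTORC1 is disturbed. Your question involves neither. Rictor may well fall, but it appears nowhere in the calculation, and mTOR is counted whether or not Rictor accompanies it.

Use the standard co-IP, which measures what you want directly, whereas co-elution doesn't establish binding. Divide Raptor by precipitated mTOR, and report the drug ratio over the vehicle ratio for each matched set.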